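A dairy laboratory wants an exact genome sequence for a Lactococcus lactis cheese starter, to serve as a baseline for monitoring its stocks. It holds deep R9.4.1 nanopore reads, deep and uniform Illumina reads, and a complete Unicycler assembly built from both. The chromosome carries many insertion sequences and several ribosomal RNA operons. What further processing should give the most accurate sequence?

Start from how the reads arise. Illumina reads are accurate but too short to distinguish copies of a long repeat. Nanopore reads span those copies, but they miscount homopolymers because the current barely changes along a run of identical bases.

Split the assembly's errors into E, which short reads can fix, and H, which they cannot. Short-read polishing alone leaves about H, however often it is repeated.

Now let a long-read polisher repair R of the hard errors while introducing N new ones. If subsequent short-read polishing misses a fraction f of those, then:

Final errors ≈ H − R + fN.

The long-read step therefore pays whenever fN < R. With medaka, R is typically in the tens and N in the thousands, so f must be below roughly one or two percent. NextPolish with good coverage can meet that requirement because the new errors are mainly homopolymer indels.

Hence, run medaka once with the basecaller-matched model, then NextPolish for one to four rounds. This account is plausible but unproven, and the sizes may differ in Lactococcus. Finish a second copy without medaka and examine disagreements in both read sets.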